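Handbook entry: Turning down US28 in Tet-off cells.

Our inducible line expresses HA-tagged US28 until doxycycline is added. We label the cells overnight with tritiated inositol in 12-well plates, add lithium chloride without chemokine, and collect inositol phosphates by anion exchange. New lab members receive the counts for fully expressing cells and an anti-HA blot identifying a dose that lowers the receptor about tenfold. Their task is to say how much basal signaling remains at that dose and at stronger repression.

Basal US28 signaling can fall far less than US28 protein does, as though the cells had a large receptor reserve even without ligand. Plan on keeping about half the signal after a tenfold reduction. Scaling by band intensity would put you about fivefold too low.

1. Treat cells with zero and 1–1000 pg/ml doxycycline, because signaling may change little until most receptor is gone. Add doses where protein drops steeply, possibly at 10–100 pg/ml.

2. Blot sister wells using several exposures and a lysate dilution series. Faint bands matter most, and you need to know your detection limit.

3. Divide inositol phosphate counts by total incorporated label to correct for differences in labeling.

4. Take background from receptor-negative cells. Fully repressed cells may leak enough receptor to signal, so subtracting them would erase real activity.

5. Calculate S = (treated − background)/(untreated − background). Plot it against R, the fraction of protein remaining, to see how the two relate in your cells.

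6. Read predictions from that curve. A useful approximation is S = R(1 + K)/(R + K), where K is the relative expression giving half the plateau signal. With K = 0.1, an R of 0.1 gives 0.55. Fit your own K and inspect the low end, where the equation may miss.

7. Include a null or coupling-defective control, which should remove the residual signal if US28 causes it.

8. Run a lithium chloride time course, since substrate depletion can compress the highest readings.

9. Use a knockout when activity must be zero, because receptor invisible on a blot can still signal strongly.

The planning figure rests on narrow evidence and semiquantitative blots of total protein. Saturation of G protein, phospholipase C, or substrate is the likely but untested cause. Weaker receptors, lower starting expression, and other readouts may track protein more closely.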